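Reporter assays are meant to rank protein variants by how strongly they turn on a gene. With abundant plasmid and a next-day reading, however, strong and weak variants can score alike, probably because both push the response to its limit.

Rescue tests can mislead too. Seedlings overproducing a phosphate transporter can shed as much phosphate as those without it, probably through stray copies at the cell surface. In each assay, too much protein makes different things look the same.

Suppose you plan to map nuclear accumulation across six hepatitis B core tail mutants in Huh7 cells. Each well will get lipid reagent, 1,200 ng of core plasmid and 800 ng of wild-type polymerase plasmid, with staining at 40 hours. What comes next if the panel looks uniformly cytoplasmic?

Such uniformity would echo the tied reporter scores, with polymerase as the overdone rescue. Its particular tendency is to retain core in the cytoplasm, so subtle mutants could drop off your map. Borrowing the reporter remedy of an earlier reading needs care, because even wild-type core can be nuclear early on.

1. Reduce the polymerase-to-core plasmid ratio below 1:5, a rough guide. Begin with 250 ng and 1,750 ng.
2. Test each mutant without polymerase too, substituting empty vector.
3. Establish wild type across several doses and times, then compare at matched settings with one antibody.
4. Confirm comparable expression by Western blot, and trust shifts whose direction agrees with and without helper.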